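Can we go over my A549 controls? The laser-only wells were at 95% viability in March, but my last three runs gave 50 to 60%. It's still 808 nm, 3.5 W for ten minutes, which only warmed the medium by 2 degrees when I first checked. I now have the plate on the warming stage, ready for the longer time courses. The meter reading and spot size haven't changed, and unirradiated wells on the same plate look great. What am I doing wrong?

The likeliest culprit is keeping 3.5 W after adding the warming stage. A plate on the bench cools towards room temperature, whereas yours now starts near 37 °C, with only four or five degrees to spare before damage begins. That can cut the tolerable power severalfold. Your 2 degree reading doesn't establish safety, because cells in the beam may run hotter than the bulk medium.

Titrate particle-free cells on the warm stage at 0, 0.35, 0.7, 1, 1.5 and 2 W, since the threshold depends on your setup. Choose a power below the first decline, with 24 hour viability above 90% at your longest exposure. Then repeat any particle experiments from those three runs, because their killing will be overstated.

The stage may add heat too. Most 808 nm light passes straight through the medium and plastic, so a dark surface becomes a hotplate directly under your cells. A shiny surface can also reflect light back through the well, though that should matter less without particles.

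You can check this in an hour without cells. Put your usual volume of medium in a plate and record the temperature over ten minutes of irradiation, once on the warm stage, once in the March arrangement, and once prewarmed but raised with nothing close beneath the well. Use a fine thermocouple at the well bottom, just outside the beam, since a thermal camera sees only the surface and can miss a hot floor.

If the rise is much larger on the stage, give the beam a clear exit before titrating. Use a heated stage with an aperture, or an aluminium plate drilled to match the wells and overhanging the heater, with a beam dump well below. A 37 °C air enclosure with the plate on an open frame also works.

If lower power doesn't restore viability, compare both arrangements with cells, check irradiated wells for evaporation, and try a fresh, mycoplasma-negative vial. For the longer time courses, add 20 mM HEPES and watch for lid condensation, which scatters the beam.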